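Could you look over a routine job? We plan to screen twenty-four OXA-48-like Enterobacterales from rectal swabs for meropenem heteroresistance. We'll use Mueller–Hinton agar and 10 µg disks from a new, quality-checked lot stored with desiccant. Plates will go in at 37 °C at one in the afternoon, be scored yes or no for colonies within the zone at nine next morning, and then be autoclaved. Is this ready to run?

Weak disks would be most people's first concern, but your checked, dry lot takes care of that.

I would change the point at which you give up on the negatives. You look once, at a time chosen for healthy growth, for something growing under a handicap. In any such test, "not yet" gets written down as "never". Plant researchers meet this when leaves engineered to make the bioplastic PHB seem unproductive at the time fluorescent reporters peak, although a later harvest, after a second gene delivery, yields polymer.

Your lawn is the quick signal, and the surviving subpopulation is the slow one. Some isolates could go into the autoclave labelled "no" a day before they would have turned positive.

In OXA-48-like producers, colonies can be invisible at your 20-hour reading and present at 40, even within a wide zone. Measure diameters and photograph at nine, but enter clear zones as "undetermined" and put the plates back. Starting at four in the afternoon would give you kinder readings, at noon and then eight the following morning.

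Don't let drug decay deter you from reincubating. Add a susceptible strain and a disk of 10 µg meropenem plus 5 µg avibactam, both held for the full period. Their zones should stay clear, and you should repeat the run if the susceptible strain's doesn't. Write "screen-negative" only for zones still empty at 40 hours.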